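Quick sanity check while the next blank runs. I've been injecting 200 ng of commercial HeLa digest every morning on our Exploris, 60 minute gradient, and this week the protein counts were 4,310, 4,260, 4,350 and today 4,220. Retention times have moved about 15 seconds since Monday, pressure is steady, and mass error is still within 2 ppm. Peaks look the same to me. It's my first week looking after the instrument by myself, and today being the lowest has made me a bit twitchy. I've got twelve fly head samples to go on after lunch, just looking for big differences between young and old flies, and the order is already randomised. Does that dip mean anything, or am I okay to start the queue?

You're okay to start the queue. Today's 4,220 is only about 2% below the average of your other three runs, which is ordinary variation for a HeLa QC. A 15 second retention shift over several days, steady pressure and mass error within 2 ppm all describe a healthy system, and the counts aren't falling steadily.

Before you load the flies:

- Check that the blank looks clean and that you have enough solvent, waste capacity and disk space for the whole queue.
- Keep your randomised order, which stops any small drift from lining up with age.
- Look at the first sample's chromatogram before walking away, to confirm stable spray and sensible loading.
- Add a HeLa at the end, so you have a QC on either side of the experiment.

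For future mornings, I'd investigate if counts fell 10 to 15% below your usual level or kept sliding over several days, especially alongside broader peaks, changing pressure or unstable spray. Even then, the first step is just to inject a fresh HeLa aliquot, since digest left in the autosampler can lose signal.

It's worth logging peptide counts and peak widths too, because they usually show deterioration before protein counts do. After a few weeks, you'll have your own normal range to judge against.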